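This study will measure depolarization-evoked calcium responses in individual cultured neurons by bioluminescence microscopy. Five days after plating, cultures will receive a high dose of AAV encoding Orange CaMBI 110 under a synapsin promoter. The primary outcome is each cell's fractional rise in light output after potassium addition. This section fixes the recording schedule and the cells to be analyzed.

We will record on day 4 after transduction, staggering transductions so that backups also fall on day 4. Overexpressed sensor forms puncta, potentially widespread by day 5, and affected cells fluoresce but barely luminesce and do not respond. Because evidence for this timing is thin, daily puncta counts from day 3 will confirm or move the date. Dim cultures may wait only if their fluorescence is faint and diffuse. Punctate cells would lower the mean, so we will exclude them by appearance before viewing responses and report their fraction.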